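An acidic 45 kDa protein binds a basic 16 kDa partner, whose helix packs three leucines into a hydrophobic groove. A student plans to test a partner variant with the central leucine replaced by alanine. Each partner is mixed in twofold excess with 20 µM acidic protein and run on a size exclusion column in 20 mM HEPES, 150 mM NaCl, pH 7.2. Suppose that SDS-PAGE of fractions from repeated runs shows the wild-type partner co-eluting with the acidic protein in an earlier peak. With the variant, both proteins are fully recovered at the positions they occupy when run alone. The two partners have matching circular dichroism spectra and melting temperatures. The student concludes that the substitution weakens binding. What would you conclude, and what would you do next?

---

Let's start in the tube, with 20 µM acidic protein and 40 µM partner. The wild type forms a complex that survives the column and elutes earlier, and the gel shows both proteins in that peak. So the assay can detect binding in this buffer.

Could the variant simply be misfolded? Its matching spectrum and melting temperature argue strongly against that. A small local change in the helix could escape both measurements, but that would still be a way for the substitution to weaken binding.

Once it is loaded, a basic protein might stick to the resin, or the variant might aggregate and never be available to bind. But it is fully recovered at its own usual position, as is the acidic protein, so neither loss nor aggregation explains the missing complex.

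I also wonder about the opposite charges, since they might hold the pair together regardless of the groove. Yet leucine to alanine leaves the charge unchanged, and the variant separates in the same 150 mM salt. Charge attraction may contribute, but it evidently cannot carry the complex through the column alone.

As the proteins travel, they are diluted, and any that dissociate are drawn apart by size. A weaker or shorter-lived complex could therefore exist in the tube and be gone by elution. That would undermine a claim that binding is abolished, but the student only says it is weakened. In principle, faster association could exactly offset faster dissociation and leave the affinity unchanged. I see little reason to expect that from trimming a buried hydrophobic side chain, which usually just speeds release.

So I agree with the student, and I am confident about it. The substitution weakens binding without detectably disturbing the fold, as expected if the central leucine packs into the groove. The data do not say by how much, and the claim does not need that number. I would write it up in those words and move on with the variant as a binding-impaired mutant, with no further control.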